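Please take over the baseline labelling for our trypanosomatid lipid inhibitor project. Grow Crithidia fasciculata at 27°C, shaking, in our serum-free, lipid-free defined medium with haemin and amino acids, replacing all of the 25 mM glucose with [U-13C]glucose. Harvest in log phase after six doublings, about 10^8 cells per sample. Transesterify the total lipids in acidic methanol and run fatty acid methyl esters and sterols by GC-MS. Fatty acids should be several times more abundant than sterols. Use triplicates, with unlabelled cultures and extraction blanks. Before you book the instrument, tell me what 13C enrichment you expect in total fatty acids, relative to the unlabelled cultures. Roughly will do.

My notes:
The unlabelled cultures will sit at natural abundance, about 1.1% carbon-13. With no serum or lipid supplied, the labelled cells have to make their fatty acids, so the answer mostly depends on where their acetyl-CoA comes from.

First, the arithmetic ceiling. Six doublings leave about 1.6% of the biomass from the inoculum, and the glucose should be about 99% labelled. Methylation adds one unlabelled carbon to each chain, one in nineteen for a C18 ester. Together those cap the measured esters near 92%, or about 97% after correcting for the methyl group. Stray palmitate and stearate should be minor against a hundred million cells, and the blanks will show them.

Could the glucose run out? Crithidia consumes it fast and excretes much of the carbon, but 25 mM with a log-phase harvest should keep it the main fuel. Pyruvate can then feed acetyl units to the elongases that trypanosomatids use to build fatty acids.

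The amino acids remain unlabelled, so they are the real competition. Leucine can supply much of the sterol carbon in related organisms, entering through HMG-CoA without first becoming acetyl-CoA. That could leave my sterols noticeably less enriched, but I shouldn't carry that expectation over to fatty acids. They are measured separately, and leucine would have to be broken down further to reach them. Threonine bothers me more, since insect-stage Trypanosoma brucei prefers it to glucose as a source of lipid acetyl units. Crithidia is closer to Leishmania, where sugar contributes well to fatty acids, so I expect some dilution without threonine taking over. I can't be certain of that for this medium.

I'll tell them to expect roughly 75% carbon-13 in total fatty acids, about seventy times the unlabelled level, with 50 to 90% plausible. I'm very sure of heavy labelling and only moderately sure of the figure. Anywhere in that range gives a usable baseline, with broad isotopologue clusters shifted well up in mass, so I'll book the instrument and run it as written.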